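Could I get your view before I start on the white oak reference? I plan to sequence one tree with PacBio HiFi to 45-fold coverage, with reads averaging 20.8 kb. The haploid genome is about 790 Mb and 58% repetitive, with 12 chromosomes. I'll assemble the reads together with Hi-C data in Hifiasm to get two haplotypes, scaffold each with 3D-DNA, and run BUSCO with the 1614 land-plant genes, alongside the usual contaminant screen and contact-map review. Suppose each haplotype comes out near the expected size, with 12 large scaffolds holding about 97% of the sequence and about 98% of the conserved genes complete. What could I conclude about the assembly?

You could conclude that you have a chromosome-scale assembly of both haplotypes, with a nearly complete gene space, and that it is suitable as a white oak reference.

Taking the numbers in turn, a size near 790 Mb for each haplotype suggests that there is no major collapse of repeats and that the sequence has been divided sensibly between the two. Twelve large scaffolds match the chromosome number, and 97% placement leaves only about 24 Mb unplaced per haplotype. A BUSCO score of 98% means that roughly 1,580 of the 1,614 genes are complete, which is about what an excellent plant assembly achieves.

With 58% repeats, I do wonder whether a large segment could be joined to the wrong chromosome, since neither total size nor BUSCO would notice. What would that take? The assembler would have to make a false join across a repeat, or 3D-DNA would have to misplace a contig, and the error would then have to survive your review. You have roughly 22-fold coverage per haplotype in accurate reads averaging 20.8 kb. Those span most individual transposons and can usually distinguish the copies of longer repeats by their small differences, so the scaffolder should start with long, reliable contigs.

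Large misplacements are also what a contact map shows best. A segment on the wrong chromosome has weak contacts with its supposed neighbours and a strong block of contacts with its real home, away from the diagonal. Your planned review is where you would see and correct any such join, so I don't think this possibility weakens the conclusion or calls for extra work.

I'd go ahead as planned. For each haplotype, report the total size, contig and scaffold N50, proportion in the 12 chromosomes and BUSCO breakdown, and show the reviewed contact map alongside them.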